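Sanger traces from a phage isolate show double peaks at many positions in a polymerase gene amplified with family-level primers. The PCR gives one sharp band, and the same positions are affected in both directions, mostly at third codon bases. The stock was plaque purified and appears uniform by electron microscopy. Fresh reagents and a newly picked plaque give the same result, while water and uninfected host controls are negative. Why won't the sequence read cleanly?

You are almost certainly reading two related versions of the gene, most likely from two similar phages in the stock. Differences at third codon positions are the mark of diverged homologs, and such phages can give identical band sizes and look the same by EM. One new plaque does not exclude a mixture, since particles can clump or diffuse into the pick, and two phages occasionally stay together through repeated rounds.

The less likely explanation is one genome carrying two copies that both match your broad primers. Poor sequencing chemistry would not favor third positions in both directions, and your controls argue against reagent or host DNA.

To distinguish them, dilute and filter the stock, plate for only a few plaques, and pick about ten early, before they spread. Replate each before PCR and sequencing, using another susceptible host as well if you have one. Clean traces of either type establish a mixture, and those isolates can go through two more rounds to become new stocks. Confirm each by genome sequencing, since a trace can hide a minor partner.

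If every plaque remains mixed, it may still be two phages, so sequence the whole genome, preferably with long reads, and assemble de novo. Two separate genomes, often at different depths, indicate a mixture, whereas two copies with different flanks in one genome indicate duplication. Inspect the mapped reads, because assemblers can merge close relatives. If there are two genomes, screen further plaques with primers specific to each, and attribute any host range to the stock until they separate.

If you only need the gene sequences now, clone the amplicon and sequence 10 to 12 colonies, watching for occasional PCR chimeras.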